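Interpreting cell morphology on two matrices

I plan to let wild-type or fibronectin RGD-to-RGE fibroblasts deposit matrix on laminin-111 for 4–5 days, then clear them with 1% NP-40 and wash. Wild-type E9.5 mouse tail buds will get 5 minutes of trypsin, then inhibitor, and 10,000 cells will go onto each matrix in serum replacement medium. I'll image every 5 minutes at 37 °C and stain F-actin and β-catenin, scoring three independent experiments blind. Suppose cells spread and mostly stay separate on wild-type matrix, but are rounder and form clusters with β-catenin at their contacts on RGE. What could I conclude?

I'll start with what the cells actually land on. NP-40 removes membranes and soluble proteins while leaving fibronectin fibrils, but it can also leave fibroblast actin and nuclear debris, and washing can lift a fragile matrix. RGE fibronectin can still assemble into fibrils, so I don't expect a bare dish, though its amount or architecture may differ. The laminin underneath is itself adhesive, and any serum used during deposition would supply normal fibronectin. Those two would tend to rescue spreading and shrink the difference. Debris is unlikely to mimic junctions between cells I have filmed. I'd stain cleared matrices for fibronectin, because a substantial loss of coverage would change how specifically I could blame the motif.

Next I wonder whether the round cells are dying, since they are freshly dissociated, without serum and on a poorer adhesive surface. Death would have to affect much of the population to explain this pattern. Serum replacement provides survival support, and dying cells generally stop moving, bleb and dismantle their junctions. Cells that move together and organise β-catenin at their contacts fit that poorly, and my movies would expose widespread death.

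Trypsin can also clip cadherins and integrins, while leftover enzyme could digest the matrix. But five minutes followed by inhibitor is mild, both surfaces receive the same suspension, and surface proteins recover over hours. Spreading on one matrix and junctions on the other would show that both adhesion systems work.

I would conclude that matrix made with intact fibronectin RGD supports spreading and dispersal of tail bud cells, whereas RGE matrix favours rounding and cell-cell adhesion. Because the responding cells are wild type, the difference comes from their substrate. Reduced RGD-integrin engagement is the likeliest explanation, although this would not show direct regulation of cadherins or altered Wnt signalling, since weaker anchorage alone can let cells cluster.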